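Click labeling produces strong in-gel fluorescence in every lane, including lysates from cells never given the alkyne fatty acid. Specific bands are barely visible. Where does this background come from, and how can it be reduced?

Signal without alkyne most likely comes from excess fluorescent azide sticking to proteins or reacting nonspecifically. To locate it, run unlabeled lysate with the complete mix, without copper, and without dye. Signal without copper indicates sticking, signal requiring copper indicates side reactions, and signal without dye indicates autofluorescence.

1. Reduce and remove the dye. Titrate it from 5 to 25 µM with protein at 1 mg/mL. After clicking, precipitate with methanol and chloroform, then wash the pellet twice with methanol. Run the dye front off and wash the gel in 40% methanol, 10% acetic acid before scanning.
2. Limit side reactions. Use 1 mM CuSO4, 1 mM fresh TCEP and 100 µM TBTA for 30 to 60 minutes at room temperature, then stop with 10 mM EDTA before heating. Lyse in PBS or HEPES with detergent, avoiding Tris, EDTA and DTT, which weaken the specific reaction.
3. Check the imaging. Bromophenol blue and prestained ladders can fluoresce, especially in red channels, so omit or dilute them and scan before Coomassie staining.

If background persists, block thiols with 10 mM N-ethylmaleimide before clicking, or try a sulfonated azide dye. Once the control is clean, strengthen faint bands by delivering the fatty acid on fatty acid-free BSA in delipidated serum, or by immunoprecipitating your target.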